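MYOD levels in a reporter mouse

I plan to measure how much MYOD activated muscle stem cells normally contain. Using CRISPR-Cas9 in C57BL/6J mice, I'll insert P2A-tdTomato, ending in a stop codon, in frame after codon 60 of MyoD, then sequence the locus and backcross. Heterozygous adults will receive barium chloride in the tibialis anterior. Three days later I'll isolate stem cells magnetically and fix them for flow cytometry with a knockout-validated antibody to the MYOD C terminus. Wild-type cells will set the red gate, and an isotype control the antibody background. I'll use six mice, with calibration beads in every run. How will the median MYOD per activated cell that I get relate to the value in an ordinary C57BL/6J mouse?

The first thing to check is what the edited allele makes. Placing P2A-tdTomato and a stop after codon 60 yields tdTomato and a short N-terminal piece of MYOD. That piece lacks both the basic helix-loop-helix domain and the C terminus, so the allele is a functional null and is invisible to your antibody. Your heterozygotes will have one copy making detectable MYOD, whereas an ordinary mouse has two. Sequencing, backcrossing, the isotype control and the beads could all look perfect without revealing the resulting shortfall.

Could the intact allele make up the difference? It would have to double its output. MYOD is regulated by feedback and turns over quickly, so some buffering is possible, but there is no reason to assume full compensation. MYOD also promotes its own transcription, which could work in the opposite direction. Normal-looking muscle would only show that one copy is enough to build it.

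I would worry less about disturbed regeneration changing which cells you collect. The fragment cannot dimerise through the missing domain or bind DNA, so it is unlikely to interfere with intact MYOD, and cells with one working copy should still activate. A modest change in differentiation timing could shift the day-three median, but probably by less than the loss of an allele does.

Expect your median to underestimate the normal value, at roughly half after background subtraction, or somewhat more if there is compensation. You cannot safely correct it by doubling. Instead, measure MYOD in injured wild-type littermates, identifying activated stem cells with markers that do not depend on the reporter. Staining heterozygotes alongside them with the same gates will give you the actual ratio. If you need a reporter, put P2A-tdTomato immediately before the native stop codon, then check that the residual P2A peptide leaves MYOD abundance and C-terminal antibody binding unchanged.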